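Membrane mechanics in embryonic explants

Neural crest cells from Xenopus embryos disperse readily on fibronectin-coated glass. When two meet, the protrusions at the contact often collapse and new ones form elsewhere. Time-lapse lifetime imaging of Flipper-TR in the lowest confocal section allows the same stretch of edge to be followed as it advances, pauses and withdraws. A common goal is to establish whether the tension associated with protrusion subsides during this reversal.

Following the lifetime of the edge itself can hide such a change. Two signals overlap there. The first arises because membrane stuck to glass has a shorter lifetime than free membrane, by some 0.25 ns. Since the section includes upturned free membrane at the margin, a rim 1–2 µm across persists through advance, pause and withdrawal. The second signal, due to branched actin, decays almost linearly over roughly 10 µm.

The two are separated by their reach and their response to drugs. Divide the recording into phases using edge velocities of ±0.2 µm/min, and construct an inward profile at least 10 µm long for each. Obtain a baseline from cells of similar shape in 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632, and subtract it at every distance. If shapes cannot be matched, drop the outermost 2 µm instead.

Relaxation appears as the long slope giving way to a low plateau. These magnitudes derive from mammalian lines, so verify in frog cells that arrest removes the slope and spares the rim.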